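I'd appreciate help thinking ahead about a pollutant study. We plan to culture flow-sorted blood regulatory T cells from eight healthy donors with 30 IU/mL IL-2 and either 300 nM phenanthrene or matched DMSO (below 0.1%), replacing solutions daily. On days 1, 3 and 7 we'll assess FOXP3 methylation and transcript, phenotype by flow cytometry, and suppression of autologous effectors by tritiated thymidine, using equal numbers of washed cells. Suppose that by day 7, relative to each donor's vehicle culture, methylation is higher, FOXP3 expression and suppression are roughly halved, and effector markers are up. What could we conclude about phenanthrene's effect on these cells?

If the conclusion proved wrong despite satisfactory controls, the likeliest hidden step would be a change in which cells survived the week. Equal numbers of washed cells would not reveal that, and dead cells counted into the assay would weaken suppression.

Simple killing, however, fits poorly. At 300 nM, phenanthrene is far below the concentrations usually associated with cytotoxicity, and death alone would not raise FOXP3 methylation or effector markers. Death would have to spare contaminating conventional cells selectively. Starting from a few percent contamination, halving the regulatory fraction would require losing over 90% of the regulatory cells, which would be conspicuous at harvest. Contaminant outgrowth would instead need roughly four or five doublings, which is unlikely with low-dose IL-2 and no receptor stimulation. Recording viable yields at each time point and counting live cells for the suppression assay would confirm this.

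The supported conclusion is that phenanthrene destabilises the regulatory phenotype under these culture conditions, with increased FOXP3 methylation, reduced expression, impaired suppression and a shift towards effector characteristics. The results would not establish that methylation causes the other changes, that the shift is permanent, or that it occurs at everyday human exposures.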